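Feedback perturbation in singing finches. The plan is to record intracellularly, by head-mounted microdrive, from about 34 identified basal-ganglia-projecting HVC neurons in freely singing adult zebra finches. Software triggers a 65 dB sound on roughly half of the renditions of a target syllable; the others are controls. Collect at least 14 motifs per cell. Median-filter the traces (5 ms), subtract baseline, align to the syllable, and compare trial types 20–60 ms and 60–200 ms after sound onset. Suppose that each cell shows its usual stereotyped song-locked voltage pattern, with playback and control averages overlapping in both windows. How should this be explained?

Intracellular recording reveals synaptic input below spike threshold, so even a response too weak to change firing should be visible. The 5 ms median filter removes spikes while preserving slower synaptic potentials. About seven trials per condition could miss a tiny response in one cell, but the traces are stereotyped, the controls are interleaved, and the overlap holds across some 34 cells in both windows.

The straightforward explanation is that these neurons receive no appreciable rapid signal about the altered feedback during singing. Their song-locked voltage pattern reflects motor-related network activity, consistent with auditory input being gated out as the bird sings. Hearing could still influence them over hours or days.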